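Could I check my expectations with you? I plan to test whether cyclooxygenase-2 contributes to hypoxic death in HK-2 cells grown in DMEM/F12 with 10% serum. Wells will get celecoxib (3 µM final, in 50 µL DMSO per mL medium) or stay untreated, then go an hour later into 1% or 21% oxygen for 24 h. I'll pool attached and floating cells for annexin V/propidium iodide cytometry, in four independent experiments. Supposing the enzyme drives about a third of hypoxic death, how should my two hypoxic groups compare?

If celecoxib were the only difference between your groups, full inhibition would remove about a third of the hypoxic death. For illustration, 5% death in normoxia and 35% in hypoxia would become about 25% with the drug. Serum binding could shrink that benefit by lowering free celecoxib, though 3 µM is a reasonable dose and a prostaglandin E2 measurement would confirm inhibition.

The larger issue is the solvent. Adding 50 µL per mL gives about 5% DMSO, roughly 0.7 M and fifty times the usual 0.1%, and your untreated wells get none. Over 25 hours, that concentration is likely to disturb membranes and mitochondria, arrest growth, and cause substantial detachment and death in HK-2 cells. Pooling the floaters will correctly bring those casualties into your annexin V/propidium iodide counts. In the example above, DMSO need only add ten percentage points of death to erase the whole benefit, which is well within its likely effect, particularly in cells already stressed. Your normoxic treated wells should reveal the toxicity, but subtracting it won't rescue the comparison, because solvent injury and hypoxia need not be additive.

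As written, I'd expect the hypoxic celecoxib group to show as much death as the untreated hypoxic group, and probably more, even if your hypothesis is right. Make a 3 mM stock and add 1 µL per mL, giving 3 µM in 0.1% DMSO, and include matched vehicle wells at both oxygen levels. Simply adding a 5% vehicle control would leave you studying solvent-injured cells. With the lower DMSO, you should see the hypoxia-induced increase in death fall by up to about a third relative to vehicle, with little change in normoxia.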